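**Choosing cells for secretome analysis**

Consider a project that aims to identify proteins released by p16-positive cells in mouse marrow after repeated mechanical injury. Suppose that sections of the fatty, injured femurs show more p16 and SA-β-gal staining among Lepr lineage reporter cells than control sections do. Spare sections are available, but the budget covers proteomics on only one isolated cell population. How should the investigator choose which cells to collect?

Locate the signal before isolating anything. In such marrow it can lie mainly in adipocytes, which retain the reporter of their stromal precursors. A routine sort for reporter cells probably recovers few adipocytes and could miss the intended material.

Stain the spare sections for each marker together with perilipin and LepR. Calculate marker-positive fractions separately for adipocytes and for perilipin-negative, LepR-positive stroma, and compare each with controls. If the increase disappears without adipocytes, collect adipocytes. If both populations contribute, collect the larger contributor and state that the other went unsampled.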